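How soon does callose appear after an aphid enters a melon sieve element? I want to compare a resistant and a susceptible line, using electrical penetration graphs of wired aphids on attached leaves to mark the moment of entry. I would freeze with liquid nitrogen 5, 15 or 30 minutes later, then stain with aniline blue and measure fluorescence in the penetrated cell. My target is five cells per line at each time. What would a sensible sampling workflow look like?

Stylets of tethered aphids reportedly stay lodged in a melon leaf more often when the nitrogen is poured on the face opposite the insect. Your time course depends on this, because the trace tells you when a sieve element was entered, while the stylets show you which one. Pour directly on the aphid and you risk having a precisely timed sample with no identifiable cell to measure.

Here is a practical routine, with no claim that it is optimal.

1. Strap down the leaf before you record, using a holder that supports the wire as well.
2. Rotate the holder ahead of the target time, leaving the feeding aphid suspended beneath the leaf.
3. Pull a vacuum on the nitrogen until it freezes. This takes several minutes, so start early for your shortest interval.
4. Break the vacuum to make it liquid again, and empty it onto the upward face within about 15 seconds. Heap powdered dry ice on the leaf so that it cannot thaw.
5. Carry on whether or not the aphid is still there. The body is described as tending to separate from the stylets even in a successful freeze.
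6. Cut the frozen leaf free and freeze-substitute in 95% ethanol. Allow two days or more at −78.5 °C, then a day or more at −20 °C, followed by gradual warming to room temperature.
7. Find the stylets on the feeding side by transmitted light under a stereomicroscope, keeping the leaf in 95% ethanol. Then dissect and stain those sites.

This yields usable samples from at least one resistant and one susceptible line, but track the yield in each of yours. Only about a third to a half of attempts are said to retain stylets. For your thirty cells, start with 10 to 15 freezes per line and time, or 60 to 90 altogether, and grow extra plants to replace dissection losses.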